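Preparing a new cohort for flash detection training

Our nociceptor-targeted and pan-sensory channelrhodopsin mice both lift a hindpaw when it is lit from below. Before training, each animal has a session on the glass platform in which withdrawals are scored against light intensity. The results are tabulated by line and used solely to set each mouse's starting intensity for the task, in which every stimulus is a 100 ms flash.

Most people would start with square pulses, and here that is right. Slow ramps matter when asking whether lines process stimulation differently, because abrupt light can conceal differences. This session only calibrates 100 ms flashes.

1. Mount the LED and fix the spot size, so that delivery is repeatable.
2. Start below 0.5 mW/mm², because thresholds can be that low.
3. Give five 100 ms pulses at each of five intensities, matching the task's duration.
4. Record the intensity giving 50% withdrawal for each mouse, since sensitivity varies between animals.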